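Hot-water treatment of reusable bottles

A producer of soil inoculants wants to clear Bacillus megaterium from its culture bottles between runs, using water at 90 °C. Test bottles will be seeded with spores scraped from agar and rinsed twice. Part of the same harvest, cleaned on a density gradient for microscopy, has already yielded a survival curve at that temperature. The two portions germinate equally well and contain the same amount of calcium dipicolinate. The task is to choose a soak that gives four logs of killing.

The existing curve may give too short a soak. Lightly washed Bacillus spores, particularly from agar, survive wet heat better than purified spores of the same harvest, even when germination, dipicolinate and core water agree. Heat the twice-rinsed material in water at 90 °C, count survivors at intervals, and plot log10(N/N0). Read the time at −4, add bottle warm-up time and a batch margin, and verify in the coldest bottle. Evidence comes from only a few strains of other Bacillus species, so heat both portions together to learn the gap here.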